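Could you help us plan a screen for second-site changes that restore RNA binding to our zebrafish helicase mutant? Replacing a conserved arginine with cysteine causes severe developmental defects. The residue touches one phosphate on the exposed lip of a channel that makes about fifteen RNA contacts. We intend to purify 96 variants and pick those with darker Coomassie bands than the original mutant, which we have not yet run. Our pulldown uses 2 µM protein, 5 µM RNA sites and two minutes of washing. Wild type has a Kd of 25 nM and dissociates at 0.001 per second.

Your starting mutant may already give a nearly full-strength band, leaving the screen nothing to restore. Settle that before making variants.

1. **Predict from what remains.** About fourteen contacts survive, and the missing one is peripheral. Expect wild-type or slightly lower recovery, however severe the embryos look. Expect a larger loss if closer inspection shows a buried or base-specific contact, or if binding is marginal in your buffer.

2. **Calculate the room for improvement.** With protein P, sites R and S = P + R + Kd, the fraction of protein on the beads is [S − sqrt(S² − 4PR)]/(2P). Your conditions give 99% at 25 nM, 93% at 250 nM and 60% at 2.5 µM. Fully repairing a tenfold defect would add only six or seven percentage points before washing, so your darkest bands could simply be loading errors.

3. **Allow for the washes.** Ignoring rebinding, multiply by exp(−koff × t), using the dissociation rate and 120 seconds. Wild type keeps 89%. Doubling its rate leaves 79%, while a tenfold increase leaves 30%. You have no evidence yet for that larger change.

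4. **Test the starting pair.** My expectation rests on little direct evidence, and other groups' results vary. Run replicate pulldowns normalized to input, check folding, and measure association and dissociation by biolayer interferometry.

5. **Look for another defect.** An exposed arginine may also bind a protein, so test known partners. Include a serine substitution to check whether the cysteine causes disulfide artifacts.

6. **Choose the screen.** If RNA affinity is clearly reduced, use gel shifts with trace RNA and protein near 25 nM. There, wild type binds about half the RNA and a tenfold weaker mutant binds about 9%. If affinity is nearly normal and partner binding is impaired, screen for restoration of that interaction instead.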